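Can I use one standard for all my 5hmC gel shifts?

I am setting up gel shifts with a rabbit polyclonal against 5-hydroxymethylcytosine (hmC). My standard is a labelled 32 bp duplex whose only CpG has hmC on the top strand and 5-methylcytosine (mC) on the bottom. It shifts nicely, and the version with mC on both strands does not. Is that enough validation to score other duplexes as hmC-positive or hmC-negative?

Anneal that same hmC strand to an unmodified bottom strand, and run this hmC/C duplex beside your hmC/mC standard. Each contains one hmC, yet an antibody can shift hmC/mC clearly and barely touch hmC/C, even at high concentration. You would then score real hmC as absent. Your mC/mC lane cannot reveal this, because mC can help recognition of the opposite hmC while being poorly bound itself.

Complete the panel with matched hmC/hmC, mC/mC and C/C duplexes, plus single-stranded hmC as a positive control. Anneal with excess unlabelled strand so that leftover labelled strand cannot mimic duplex binding.

Mix about 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific competitor duplex. Incubate overnight at 4°C and run a cold native gel. Then titrate the antibody, calculating fraction bound as shifted/(shifted + free).

If hmC/mC clearly exceeds hmC/C while mC/mC stays unbound, the partner strand matters, and a missing shift does not mean missing hmC. Evidence for this preference is limited to one polyclonal and short probes, so let your own panel decide.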